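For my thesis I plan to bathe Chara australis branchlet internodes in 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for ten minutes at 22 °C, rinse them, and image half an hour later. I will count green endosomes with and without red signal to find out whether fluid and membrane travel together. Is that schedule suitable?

Your schedule will leave more than two in five green endosomes with no detectable red, and that alone would not show that fluid and membrane part company. Keep both concentrations, but apply the mixture for 45 minutes on ice. Rinse, allow about 40 minutes at room temperature, and image the endoplasm. You can then expect FM4-64 in better than nine tenths of the Alexa-positive endosomes. Sorting could still exist, but a count that depends so heavily on the staining schedule is poor evidence for it. Switch to the cold load before collecting your thesis images.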